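Assigning gene dosage in iPSCs with a ring chromosome

In induced pluripotent stem cells (iPSCs) carrying a ring chromosome, new losses and gains can appear along that chromosome even when the donor fibroblasts are stable and nearly every metaphase shows a ring. G-banding plus the donor's breakpoints can therefore give wrong dosage. Banding can greatly understate such changes, though evidence that it can miss large ones entirely is thin, resting on the ring 18 line iPSC-r(18)-3.

Large changes can also occur with rings 8 and 13, and sibling clones can differ. Cultures can even come to look normal through isodisomy, in which a second copy of the normal homologue replaces the ring. Ring 22 can persist in most metaphases for dozens of passages, alongside cells that have lost it. Stability may depend on the ring and donor, so it shouldn't be assumed for yours.

A likely cause is sister chromatid exchange producing rings that break. Banding may miss changes because it samples dividing cells, whereas arrays average the culture. Alternatively, whole-ring loss in poorly dividing cells might mimic patchy deletions on a noisy array. Either way, a donor profile cannot report later changes, and seeing a chromosome does not establish its dosage.

Run a copy-number array on each line, such as 8 × 60K CGH or 4 × 180K CGH + SNP. Read it against the donor profile and at least 25–50 banded metaphases. For one array per line, this reveals changes that banding misses or understates, though not which cells carry them. Including SNP probes is a workable way to detect isodisomy. Inspect other chromosomes too, since trisomy 12 or 17 can arise.

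By default, save DNA from the harvest used for RNA or other measurements. If only a few regions matter, compare that DNA with the donor's by digital PCR or qPCR, covering those regions, the known deletion and a reference on another chromosome. If they differ, use a SNP array and interphase FISH to distinguish segmental change, ring loss and isodisomy.

If a line has changed, first try relabelling it from its own array. With a calibrated signal and a two-copy reference, a segment's log2 ratio L gives mean copy number C = 2 × 2^L. An earlier vial is another option, but verify it, because early passages can already be altered.

Banding remains right for asking whether dividing cells carry a ring, marker or translocation, and the donor's array still describes the donor cells that were sampled. Keep donor breakpoints where DNA from your harvest matches them. Otherwise, relabel the line or switch to a verified clone.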